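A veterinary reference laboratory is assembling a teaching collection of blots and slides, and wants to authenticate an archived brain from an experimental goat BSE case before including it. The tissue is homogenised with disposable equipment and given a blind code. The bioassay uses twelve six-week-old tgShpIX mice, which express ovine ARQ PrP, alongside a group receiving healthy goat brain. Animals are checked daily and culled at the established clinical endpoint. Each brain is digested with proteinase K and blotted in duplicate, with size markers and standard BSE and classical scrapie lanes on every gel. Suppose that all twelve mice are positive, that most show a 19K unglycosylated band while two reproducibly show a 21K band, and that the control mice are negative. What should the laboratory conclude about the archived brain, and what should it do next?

Transmission to all twelve mice shows that the brain contains infectious prions, and the predominant 19K band is consistent with BSE. The two 21K brains resemble classical scrapie in band size, but they do not by themselves show that the goat carried scrapie.

A gel artefact is unlikely because the difference reproduces beside standards on every gel. Contamination during homogenisation is made less likely by disposable equipment, although that cannot exclude an event at the original necropsy. Negative control mice argue against spontaneous disease or widespread contamination in the facility, and blind coding limits biased reading.

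Two serious explanations remain. The archived tissue could contain a minor scrapie component that prevailed in two recipients. Alternatively, authentic BSE could have given rise to a different conformation while replicating in mice expressing ovine PrP. A bioassay propagates and selects prions, so its output need not faithfully copy its input. Either process could produce a reproducible 21K minority alongside negative controls. The BSE standard on the gel shows only how that sample migrates, and no group shows what known BSE does in these mice. A change in the host is a credible risk, although these results cannot say which explanation is likelier. Passaging the two brains again would characterise what they now contain without revealing where it arose.

The laboratory should record the result as compatible with BSE, with two divergent recipients of unresolved origin, and should not relabel the goat as a mixed infection. It should next blot the archived brain itself beside BSE and scrapie standards, using a core antibody and an N-terminal antibody such as P4. A 19K, predominantly diglycosylated profile with weak P4 binding would justify inclusion as goat BSE, whereas a scrapie-like component would justify withholding it. Because that blot could miss a trace component, the teaching label should describe the demonstrated BSE phenotype without claiming strain purity.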